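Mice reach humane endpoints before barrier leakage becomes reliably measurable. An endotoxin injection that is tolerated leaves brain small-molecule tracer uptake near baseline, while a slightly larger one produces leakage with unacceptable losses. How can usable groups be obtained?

Replace the single injection with repeated, tolerated doses. With one bolus, the thresholds for leakage and shock lie close together, whereas repeated dosing probably sustains inflammation without requiring such a high peak.

1. In young adult C57BL/6 mice, give 2 mg/kg O55:B5 LPS i.p. on two consecutive days and measure sodium fluorescein uptake 24 hours after the second dose. Keep a 12-hour light/dark cycle and inject one hour after lights-off under red light, since morning dosing gives little cortical leak. Results vary between labs, lots and strains, so with ethical approval, check leak and survival in three or four mice per dose, using one lot. If 2 mg/kg is near or above your tolerated single dose, pilot about one third and one half of that tolerated dose per injection.
2. Support the animals from the first injection, because hypothermia and dehydration drive many losses. Warm part of the cage, put wet mash on the floor, and give 0.5 to 1 mL of warm saline subcutaneously once or twice daily. Treat controls identically.
3. Check temperature and clinical score every few hours, including overnight after each dose. Keep the humane endpoints unchanged, and have tracer ready so that a mouse approaching them can be sampled early and reported separately.
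4. Make sure the assay can see a modest leak. Use a fixed circulation time, perfuse thoroughly, subtract tracer-free brain blanks, and report brain/plasma ratios. Sick mice clear tracer slowly, so uncorrected uptake at your higher dose may partly reflect greater exposure. Dissect regions as well, since whole-brain averages dilute local changes.
5. Reduce variation by matching age, sex, weight and dosing time. Young adults tolerate endotoxin better than old or obese mice.

Take forward the lowest regimen that gives roughly 1.5 to 2 times control uptake with no animals reaching endpoints, and size the groups from the pilot's spread, adding 10 to 15% for losses.

If there is still no usable window, try the reduced doses at 0, 6 and 24 hours, measuring at 28 hours, or 0.5 to 1 mg/kg daily for up to seven days, accepting a subtler leak and some tolerance. If the question doesn't require systemic inflammation, focused ultrasound with microbubbles gives controllable opening with little illness.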